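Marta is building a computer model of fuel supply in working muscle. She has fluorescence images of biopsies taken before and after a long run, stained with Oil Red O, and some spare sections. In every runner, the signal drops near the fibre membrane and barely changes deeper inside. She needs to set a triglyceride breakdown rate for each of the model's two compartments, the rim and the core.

Most people would set the core rate near zero. Why is that unsafe?

Oil Red O skews signal towards the rim and can miss central depletion, so the model could inherit a staining artefact.

Does agreement among the runners help?

It cannot exclude the artefact, because every section shares the dye.

What should Marta do before fitting rates?

She should stain her spare sections with BODIPY 493/503, calculate 100 × stained area / region area for both compartments, and test the region-by-time interaction. BODIPY is not proven unbiased, so electron microscopy could provide further confirmation.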